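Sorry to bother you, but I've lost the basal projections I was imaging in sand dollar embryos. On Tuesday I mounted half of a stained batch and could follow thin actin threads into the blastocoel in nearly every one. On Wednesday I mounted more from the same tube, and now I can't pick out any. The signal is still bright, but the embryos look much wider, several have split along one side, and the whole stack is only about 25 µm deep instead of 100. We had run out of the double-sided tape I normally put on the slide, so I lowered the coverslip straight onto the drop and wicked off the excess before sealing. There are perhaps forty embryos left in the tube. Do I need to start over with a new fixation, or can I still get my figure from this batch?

You can very likely get your figure from this batch. Without the tape, the coverslip crushed Wednesday's embryos, and wicking pulled it down further. That explains the width, the splits and the 25 µm depth, and with the blastocoel flattened, the threads are broken or pressed against other bright cells. Those embryos won't recover, but the ones in the tube should be as good as Tuesday's.

All you need is a spacer. Lay two No. 1 or No. 1.5 coverslips on the slide about a centimeter apart, tack them down with nail polish and let it dry. They give a gap of roughly 150 to 200 µm. Put the embryos between them in the same medium as Tuesday, using a cut pipette tip, and bridge the gap with a third coverslip. Fill any empty space from the side, then seal. Small feet of modeling clay at the coverslip corners also work, and are better if the embryos drift or your objective has a short working distance, because you can press gently under a dissecting scope until they are just held.

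Mount only five or so first. If they are round, the stack is back to about 100 µm or a little more, and the threads are visible, spread the rest over two or three slides so one accident can't cost you everything. Start with Tuesday's imaging settings and choose embryos close to the coverslip.

Keep the tube dark at 4°C and image today or tomorrow if you can, since phalloidin staining fades with storage. I would only fix again if uncrushed embryos also lack the threads, and if they are merely faint, restain with fresh phalloidin first. Check Tuesday's stacks and slide too, as your figure may already be there.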